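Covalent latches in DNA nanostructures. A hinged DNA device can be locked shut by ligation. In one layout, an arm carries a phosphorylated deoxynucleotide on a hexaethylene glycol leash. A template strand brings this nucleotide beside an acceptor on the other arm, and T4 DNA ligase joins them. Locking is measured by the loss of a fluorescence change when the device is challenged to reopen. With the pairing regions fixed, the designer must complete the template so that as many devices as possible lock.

The template bases facing the leash help decide whether the latch closes. They must fit within its reach or loop out of the way. Designers often favor adenines for their orderly stacking, but an overlong stack can keep the reacting ends apart.

To size this segment, multiply the leash's extended phosphate-to-phosphate length by 0.79. For hexaethylene glycol, 24.5 Å becomes about 19 Å. Then choose the number of bases, n, whose span in ångströms comes closest, using d = √[(3.3m)² + (20 sin(17.3° × m))²] with m = n + 1. Two bases give 18.6 Å, so use two thymidines.

Where the architecture demands extra length, composition becomes critical. Six thymidines still ligate usefully, especially overnight, while six adenines give tens of times less product over a few hours. By eight bases, even thymidines perform poorly.

Use a slight excess of ligase over junctions and at most 33 µM ATP. These rules rest on yields from a short model junction, without structural confirmation, so check neighboring spacer lengths in the assembled device by denaturing gel. They do not apply to its ordinary nicks.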